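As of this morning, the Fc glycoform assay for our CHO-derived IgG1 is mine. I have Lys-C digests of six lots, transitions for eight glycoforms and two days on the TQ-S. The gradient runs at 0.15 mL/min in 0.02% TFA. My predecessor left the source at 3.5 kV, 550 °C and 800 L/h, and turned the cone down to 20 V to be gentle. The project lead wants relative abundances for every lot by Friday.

My first job is to vary desolvation temperature, gas flow and capillary voltage together while measuring sialic acid loss. The low cone setting may protect nothing, because the damage can happen as the spray dries. Even a flat cone ramp wouldn't reassure me.

I'll follow monosialylated G2F. Its area is P, and the G2F signal at that same retention time is D, provided native G2F is resolved from it. Each injection then gives F = D/(D + P).

After one run at the inherited settings, I'll try every combination of 350 and 450 °C, 300 and 500 L/h, and 2.5 and 3.5 kV, with three center points. I'll fit both F and P and take the lowest F that leaves my minor glycoforms quantifiable at m/z 138. I expect capillary voltage to matter least, though the evidence is too narrow to predict my bias.

If cone and offset don't move F, I'll tune them for signal. Only then will I derive response factors from released-glycan HILIC fluorescence, verify them on separate lots and report abundances.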